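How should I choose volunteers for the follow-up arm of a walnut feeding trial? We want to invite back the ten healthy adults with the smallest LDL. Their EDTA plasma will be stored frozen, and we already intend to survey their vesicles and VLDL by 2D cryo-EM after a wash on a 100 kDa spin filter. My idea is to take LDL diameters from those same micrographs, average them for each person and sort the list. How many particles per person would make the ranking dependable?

The usual approach is to outline a few hundred particles and average them, but that assumes you can see their edges. Human plasma washed on a 100 kDa filter gives a highly granular field in which VLDL is discernible and LDL is indistinct. The support for this is visual and limited, but you should not base invitations on those outlines. Measuring more of them will not fix uncertain identification. Retained proteins are a likely cause, although crowded HDL and LDL or losses to the filter or carbon are alternatives, so protein removal alone might not help.

Divide the work as follows.

1. Spin the EDTA blood twice at 2500 × g for 15 minutes at 20°C. Filter the plasma at 800 nm and freeze separate aliquots for the ranking and the survey.

2. For LDL size, the first thing to try is NMR or a separate LDL isolation. This choice matters most to your ranking.

3. To find out whether the washed samples can support any LDL counting, add the same small volume of purified LDL to buffer and to retentate. Image both beside unspiked retentate at similar ice thickness. Expect the spike to be distinct only in buffer, in which case drop plasma LDL counts as unreliable. A spike distinct in both points toward low LDL content or preparation losses.

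4. For the vesicle and VLDL survey, clear the background by size exclusion chromatography. Apply 0.5 mL of plasma to a 35 nm qEVoriginal Gen 2 column in DPBS. After 2.9 mL, take four 0.4 mL fractions and image the second. This step is intended to remove LDL, so take no LDL counts from it.

5. Do not discard a retentate grid just because it is grainy and its LDL is indistinct.

Send one aliquot per volunteer for NMR first, and draw up your list of ten from those sizes.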